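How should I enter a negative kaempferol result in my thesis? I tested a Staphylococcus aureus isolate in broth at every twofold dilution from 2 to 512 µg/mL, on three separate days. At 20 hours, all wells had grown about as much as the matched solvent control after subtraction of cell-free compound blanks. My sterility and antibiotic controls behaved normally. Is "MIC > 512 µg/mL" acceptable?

Yes, that is the right entry.

The notation becomes misleading when someone tests only one or two high concentrations. With some flavonols, S. aureus is suppressed over a short range and grows again at double or quadruple the MIC. A cloudy top well then leaves open what would have happened further down.

You have already looked further down. Your twofold steps cover the whole useful screening range of about 8–512 µg/mL, and you read each well. An overnight window even one dilution wide would have appeared there. Your blanks also account for pigment or precipitate that could resemble growth.

Write: "Kaempferol MIC > 512 µg/mL; growth occurred at all twofold concentrations from 2 to 512 µg/mL after 20 hours in three independent runs." Give the isolate, medium and solvent percentage in your methods. You need no additional experiment to support that statement.

Keep the conclusion specific to this isolate. Reports on kaempferol are mixed, and failing to obtain an MIC is not unusual. If you move to another strain, check it with the same complete series.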